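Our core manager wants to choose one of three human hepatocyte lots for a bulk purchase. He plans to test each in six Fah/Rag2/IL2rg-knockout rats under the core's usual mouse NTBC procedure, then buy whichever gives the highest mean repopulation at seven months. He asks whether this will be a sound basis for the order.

The purchase could hinge on two rats per lot, or fewer, because withdrawal with rescue by weight loses most recipients within five months. Weight looks unreliable as an injury gauge in moribund rats, though how unreliable is unknown.

A majority live that long on a combined regimen, whose individual contributions still need untangling. Give retrorsine intraperitoneally at 30 mg/kg two weeks before the cells. From the following week, keep alternating seven days of 0.2 mg/L NTBC with four of 5 mg/L. He should test all three lots that way before buying.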